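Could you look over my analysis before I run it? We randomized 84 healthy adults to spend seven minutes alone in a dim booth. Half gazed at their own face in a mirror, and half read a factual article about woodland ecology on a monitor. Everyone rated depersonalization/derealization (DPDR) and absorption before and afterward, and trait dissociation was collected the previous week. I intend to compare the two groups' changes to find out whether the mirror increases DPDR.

Your controls were reading, which kept them mentally active. A screen in a dim booth causes trouble when people passively watch something such as nature footage. That can raise DPDR in those with average or high trait dissociation and make the mirror's effect look smaller. An article about woodland involves no such viewing, so go ahead with your comparison.

1. Fit DPDR ~ group * time * trait + (1 | participant), with trait scores centered on their mean.
2. Report the group × time estimate and its confidence interval. It gives the mirror group's change minus the readers' change at the average trait level.
3. Plot each group's change at low, average, and high trait scores, since low scorers may not respond to the mirror at all.
4. Fit the same model separately for absorption.

Readers may become more absorbed, which does not undermine your DPDR comparison. Reading has had only limited testing as a control, and your plot will show how steady its DPDR scores were in your sample.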